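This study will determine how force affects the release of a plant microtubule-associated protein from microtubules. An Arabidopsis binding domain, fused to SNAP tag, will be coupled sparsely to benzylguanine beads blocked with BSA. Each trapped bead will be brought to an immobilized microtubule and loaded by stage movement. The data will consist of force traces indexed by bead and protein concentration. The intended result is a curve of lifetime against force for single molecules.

**Controls.** Each preparation will include mock beads lacking only benzylguanine, which will receive the same blocking, full fusion protein, washes and assay. Protein-free beads will also be run. The mocks are essential because beads can bind once without any covalent link, probably through adsorbed protein that is then pulled away. Controls lacking the binding domain cannot detect this. Since the evidence is qualitative and limited to one actin-binding protein, our mocks will determine its relevance here.

**Classification.** An active bead must show at least two separate loaded events. Accepting any binding would overstate activity and admit lifetimes that anchor failure may have cut short. Beads with one event will be tabulated separately and included in the number tested, but excluded from lifetime fits. If mocks qualify, we will improve washing or increase the required count.

**Observation time.** We will estimate the event rate k from repeating beads and choose a duration T that brings the miss probability, exp(−kT)(1 + kT), below 2%. Microtubule contact will be verified throughout.

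**Occupancy.** Protein will be diluted to an active fraction f near 0.1. Mean occupancy is λ = −ln(1 − f), and the predicted share of active beads with multiple molecules is 1 − λexp(−λ)/f, or about 5%. A conservative second calculation will treat single-event beads as active.

**Lifetimes.** We will collect tens of events per active bead and fit only beads whose releases are all single steps. Beads with multistep releases will remain in f. Their share will be compared with the prediction, which it can exceed severalfold.

**Acceptance and limits.** Mocks must almost never qualify, activity must increase with concentration, and lifetimes must agree across beads. The repetition criterion will not apply if loading permanently alters the domain or rebinding is too slow to observe. Meeting these conditions will not establish that the binding unit is monomeric.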